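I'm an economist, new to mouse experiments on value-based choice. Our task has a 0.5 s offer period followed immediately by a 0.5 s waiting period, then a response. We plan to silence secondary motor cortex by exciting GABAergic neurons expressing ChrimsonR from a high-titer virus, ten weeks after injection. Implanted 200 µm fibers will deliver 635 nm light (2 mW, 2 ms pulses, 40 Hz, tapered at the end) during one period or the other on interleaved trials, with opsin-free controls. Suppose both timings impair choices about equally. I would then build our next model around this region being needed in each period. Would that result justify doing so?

The inference requires that light in each period disrupt that period alone. Heating is a small concern, because 2 ms pulses at 40 Hz are on for 8 percent of the time, averaging only 0.16 mW. Mice may see the red light, but the controls without opsin address that, and interleaving balances slow changes in motivation.

Timing is harder. ChrimsonR normally closes within tens of milliseconds, which looks comfortable against a 500 ms period. However, the relevant quantity is how long the cortex takes to recover. Light at the fiber tip is about 60 mW per square millimeter, well above what the opsin needs, and ten weeks of expression from a high titer virus could make the drive very strong. Intense interneuron firing can recruit slow inhibition lasting hundreds of milliseconds, and the suppressed network then needs time to rebuild its activity. Tapering reduces rebound but does not guarantee prompt recovery, and animals without opsin cannot reveal this lag.

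There is no gap between the periods to absorb it. A lag of 300 ms after the offer would cover 60 percent of the wait, and the same lag after the wait would reach into the response. A region needed only during waiting could thus produce similar impairments under both timings. If suppression lasted a second, both could even reflect a role only in responding.

That result alone would therefore not justify the model. It would support the region's involvement in the task, with a substantial but unmeasured risk that the two manipulations overlap. Before assigning a role to each period, record cortical firing under this exact protocol at the same expression age, and reduce the light or end it earlier until activity recovers by the period boundary. If both impairments persist under those conditions, the model would have reasonable support.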